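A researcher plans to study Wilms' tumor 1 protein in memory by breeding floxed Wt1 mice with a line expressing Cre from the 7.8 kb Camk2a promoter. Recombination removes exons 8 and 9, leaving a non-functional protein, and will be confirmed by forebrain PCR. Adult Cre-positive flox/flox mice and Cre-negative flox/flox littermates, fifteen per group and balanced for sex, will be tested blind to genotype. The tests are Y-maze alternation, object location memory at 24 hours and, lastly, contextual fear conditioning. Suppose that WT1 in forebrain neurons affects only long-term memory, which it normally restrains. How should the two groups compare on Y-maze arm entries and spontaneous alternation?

The Camk2a promoter drives Cre mainly in excitatory forebrain neurons, largely after birth, so WT1 is inactivated there while its essential roles in kidney and gonad development are spared. In the Y-maze, arm entries measure locomotion and exploration, while spontaneous alternation measures spatial working memory over seconds to minutes. Neither requires long-term consolidation.

Only one group carries Cre, so an effect of the transgene itself would be counted as an effect of the deletion. However, it would have to disturb movement or working memory appreciably, and Camk2a-Cre mice generally behave normally in such simple tasks. Littermate controls match the genetic background, and running fear conditioning last prevents shock from altering exploration.

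The two groups should therefore make similar numbers of arm entries and alternate at similar rates, roughly 60 to 70%, above the 50% expected by chance. Any advantage from losing WT1 should appear in the long-term tests, as stronger preference for the moved object at 24 hours or more contextual freezing.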